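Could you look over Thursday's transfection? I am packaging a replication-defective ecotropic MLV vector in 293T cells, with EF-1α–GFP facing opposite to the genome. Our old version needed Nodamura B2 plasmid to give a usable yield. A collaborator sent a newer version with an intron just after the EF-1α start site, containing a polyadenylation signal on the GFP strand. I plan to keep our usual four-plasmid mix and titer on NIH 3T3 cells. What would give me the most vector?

Take B2 out and transfect only the transfer, packaging and envelope plasmids. Your old construct made opposing transcripts that paired into double-stranded RNA, and B2 blunted the cell's response. The new intron stops the antisense transcript early, leaving B2 little to rescue. Adding it can now cost you titer, possibly because it binds the genome and hinders packaging.

That explanation is unproven and the evidence is limited. To measure the cost, make at least three paired preparations with B2 or an equal mass of empty plasmid. Use wells under 20% green, and calculate transducing units per mL as positive fraction × cells seeded ÷ mL of supernatant.

Your producers should look nearly dark. The 3T3 cells should glow as brightly as they did with the old vector, since splicing removes the intron before packaging.

If yield disappoints, look for splice sites flanking the packaging signal and move to a backbone without them. Should you later switch to VSV-G, also suspect spliced particles entering the producers and restarting antisense transcription.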